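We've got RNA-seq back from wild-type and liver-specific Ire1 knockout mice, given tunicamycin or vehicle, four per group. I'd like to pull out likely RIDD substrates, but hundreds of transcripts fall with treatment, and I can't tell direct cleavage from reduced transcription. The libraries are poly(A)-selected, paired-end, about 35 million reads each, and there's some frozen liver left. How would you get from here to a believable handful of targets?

I'd start by comparing exonic and intronic reads in your existing data. Cleavage should lower the mature mRNA while sparing its pre-mRNA, whereas reduced transcription lowers both. Poly(A) libraries usually retain enough intronic reads to do this for well-expressed genes.

First, fit genotype, treatment and their interaction in DESeq2 or edgeR. Keep transcripts that fall with tunicamycin in wild type and fall significantly less in the knockout, starting with an interaction FDR of 0.05 and a wild-type drop of at least 1.5-fold. Confirm that Xbp1 splicing is lost in the knockouts, and check PERK and ATF6 targets, since these livers may be more stressed.

Next, count exons and introns separately and run exon-intron split analysis with eisaR, looking for a post-transcriptional drop confined to wild type. Treat genes with few intronic reads as unresolved. Rank the survivors by whether they encode ER-targeted proteins and carry an XBP1-like cleavage motif in a predicted hairpin loop, ideally conserved. Use the motif only for ranking, as it occurs by chance and some substrates lack it. Bloc1s1 is your best positive control, with Angptl3 and Ces1 family members as useful liver benchmarks.

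Take about ten candidates into the frozen liver, using DNase-treated RNA, random-primed cDNA and no-RT controls. Run qPCR for mature mRNA and pre-mRNA in all sixteen animals, which also resolves the genes with poor intronic coverage.

The knockout also removes XBP1s, so directness needs a cleavage test. Incubate in vitro transcripts of your best five with recombinant IRE1 cytosolic domain, alongside a loop point mutant, a 4µ8C control and Xbp1 RNA. I'd believe those that are IRE1-dependent, fall post-transcriptionally and are cut at a site you can mutate away.

If you can't get the enzyme, measure decay in stressed primary hepatocytes after actinomycin D, with and without 4µ8C. Add the actinomycin after stress is established, and call those hits likely substrates.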